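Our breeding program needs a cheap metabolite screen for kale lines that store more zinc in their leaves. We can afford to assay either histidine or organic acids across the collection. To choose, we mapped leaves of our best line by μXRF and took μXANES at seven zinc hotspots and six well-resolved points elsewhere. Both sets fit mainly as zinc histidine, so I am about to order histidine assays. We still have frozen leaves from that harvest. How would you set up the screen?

The customary move is to treat matching spectra on and off hotspots as proof of one ligand throughout, but well-resolved points may all be zinc-enriched. Dilute tissue could hold most of the zinc with organic acids, and your screen would then track a minor pool.

Hold the order until you have bulk XANES from those leaves, kept frozen so that vacuolar acids cannot rebind the zinc. Fit bulk and hotspot spectra using the same references and energy scale. Zinc histidine has an edge about 1 eV below zinc malate, with a lower, broader white line. Meanwhile, see where your six points fall in the map's thickness-corrected intensity histogram.

Let the bulk fit choose the assay. If it is mainly histidine-like, proceed as planned. If it is mainly malate-like, confirm with a broad beam on an intact leaf to exclude a preparation effect, then choose organic acids. Include citrate, since that component can also represent citrate or hydrated zinc. Either way, check that the metabolite tracks leaf zinc in a few lines before screening them all.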